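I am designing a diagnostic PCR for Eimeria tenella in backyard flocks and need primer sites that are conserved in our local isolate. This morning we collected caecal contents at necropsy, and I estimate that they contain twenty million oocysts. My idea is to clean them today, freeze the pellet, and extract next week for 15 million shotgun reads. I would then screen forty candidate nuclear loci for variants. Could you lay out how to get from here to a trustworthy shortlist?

The change that matters most is to age the oocysts for about five weeks before extracting. Fresh material can give well under 1× nuclear depth, and loci without reads would show no variants and look conserved. Storage can raise coverage by a few dozen times, probably because host and bacterial DNA decays. Freezing today should halt that process.

1. Clean the oocysts today and suspend them in 2% potassium dichromate at about 21°C with agitation.
2. Check on day three that about 90% have sporulated.
3. Continue incubating to week five, since most of the benefit comes well after sporulation. If you are pressed, expect roughly two-thirds as much coverage at a little over two weeks. Organelles are no reason to hurry, as they make up only about 6% of parasite DNA.
4. Extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR. Move on when the value stops rising. This check matters because the timing rests on little evidence and the optimum is unknown.
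5. Wash out the dichromate. Bleaching now is sensible, but do not count on it to replace storage.
6. Break the oocysts with 0.5 mm glass beads, beginning with three 30-second bursts, and extract.
7. Compare the yield with about 0.5 µg per million sporulated oocysts. A large excess points to foreign DNA, however good the absorbance ratios are.
8. Run a shallow pilot, and size the order using depth = reads × trimmed read length × nuclear mapped fraction ÷ 53 Mb. Without a pilot, assume only about 9× from your 15 million reads, even after aging.
9. After sequencing, check the mapped fraction and classify the unmapped reads.

Finally, call variants at your forty loci. Shortlist only primer sites where every base is well covered and invariant, and treat poorly covered sites as unknown.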